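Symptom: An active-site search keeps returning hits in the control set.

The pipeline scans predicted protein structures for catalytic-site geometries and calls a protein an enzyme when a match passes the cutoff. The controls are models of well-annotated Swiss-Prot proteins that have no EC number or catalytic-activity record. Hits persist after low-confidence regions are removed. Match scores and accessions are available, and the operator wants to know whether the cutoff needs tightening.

Such controls come from filtering on two empty fields, which admits enzymes whose activity is documented elsewhere. Tightening the cutoff could therefore discard correct detections.

With scores hidden, check every control's name, family, Gene Ontology terms and cautions. Allowing for pseudoenzymes and noncatalytic subunits, mark each as an explicit enzyme, a likely enzyme, a supported nonenzyme or uncertain. Tabulate hit rates by category. An excess in the enzyme categories implicates the labels, while hits on supported nonenzymes probably implicate the search. Judge the cutoff on supported nonenzymes, both including and excluding uncertain controls.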